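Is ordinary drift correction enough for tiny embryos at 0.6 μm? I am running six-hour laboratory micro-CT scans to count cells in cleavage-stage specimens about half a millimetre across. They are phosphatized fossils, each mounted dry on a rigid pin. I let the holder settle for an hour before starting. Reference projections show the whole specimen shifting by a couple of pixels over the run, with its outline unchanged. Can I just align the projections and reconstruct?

Yes, go ahead. Alignment falls short when a specimen changes shape during acquisition. That can happen to moist, delicate tissue near the source, where radiant heat deforms single-cell layers, and it is why such samples get a reflective Mylar wrap. Your embryos are mineral, so they have no soft membranes to sag or collapse. A small displacement of a rigid object is exactly what drift correction handles. Keep your mount and settling time, align against the reference projections, and check the slices for doubled edges as usual before counting cells.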